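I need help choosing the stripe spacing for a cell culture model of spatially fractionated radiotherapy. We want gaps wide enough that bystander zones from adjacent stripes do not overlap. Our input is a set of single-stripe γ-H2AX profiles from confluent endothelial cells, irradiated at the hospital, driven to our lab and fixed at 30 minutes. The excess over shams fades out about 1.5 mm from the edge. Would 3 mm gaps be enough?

They could be too narrow. The drive probably diluted the local messengers through which cells keep regenerating the signal, so undisturbed cultures may show damage farther out. Sham subtraction cannot recover that.

First repeat the single stripe, holding dishes warm and unmoved until you fix them on site at 30 minutes. Subtract stationary shams, find where the excess disappears, and make your gaps more than twice that distance. Include driven dishes with their own shams to check the loss. The evidence for it is too limited to justify simply rescaling your existing curve.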